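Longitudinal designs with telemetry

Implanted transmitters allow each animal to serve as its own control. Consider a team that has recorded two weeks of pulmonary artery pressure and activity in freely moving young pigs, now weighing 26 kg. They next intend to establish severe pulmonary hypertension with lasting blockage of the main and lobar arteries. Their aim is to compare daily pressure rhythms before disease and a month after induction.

Lasting central blockage calls for long silk, because clot dissolves and small particles lodge distally. Under anesthesia, flush in 15–30 sterile size 0 strands per session, each 15 cm long, singly with saline. Nothing else is needed. Treat left, right, then left at weekly intervals, sparing the right cranial lobe. Halt successive sessions above mean pressures of 40, 45 and 50 mmHg, or earlier for falling output, mean systemic pressure below 60 mmHg or complete occlusion. Expect roughly 50 mmHg four weeks later, and some losses. Evidence is sparse, so check awake pressures in a pilot.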